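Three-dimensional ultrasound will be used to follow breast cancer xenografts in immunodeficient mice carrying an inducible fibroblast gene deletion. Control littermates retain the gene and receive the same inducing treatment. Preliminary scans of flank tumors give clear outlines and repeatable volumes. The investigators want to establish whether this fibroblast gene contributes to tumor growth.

Genotype will be crossed with implantation site, because even precise scans cannot detect an effect that is absent where the tumor was placed. A stromal gene can matter in the mammary fat pad without detectably affecting flank tumors, while strain differences can behave the opposite way. Support for this comes from one cell line, so we will pilot both sites with ours to set timing and group sizes.

Age-matched females of each genotype will be randomized to flank or fourth fat pad and given identical cell doses, without Matrigel unless engraftment requires it. Scanning will continue for four weeks, with the main comparison near day 21, before tumors exceed roughly 500 mm³.

Log volume will be modeled on genotype, site, time and all their interactions, with a mouse random effect. We will test the genotype-by-site interaction itself, since significance at only one site does not establish that the sites differ. Each site will receive its own genotype ratio and confidence interval, and any null will be reported as specific to that site, dose and time.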